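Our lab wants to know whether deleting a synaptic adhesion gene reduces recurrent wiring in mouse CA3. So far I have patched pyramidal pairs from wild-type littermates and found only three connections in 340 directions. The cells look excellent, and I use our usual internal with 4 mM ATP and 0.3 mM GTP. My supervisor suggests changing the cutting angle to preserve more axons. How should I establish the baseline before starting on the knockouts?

Compare pipette solutions before changing the cutting angle. In rat CA3, whole-cell recording can conceal most pyramidal connections, possibly because ATP and GTP escape from approaching pipettes. Excellent recordings do not rule this out, and a suppressed baseline could hide a genotype difference. The evidence is thin, and mouse CA3 can give much higher yields with patching, so you need to check your own preparation.

Alternate wild-type slices between your current recipe and one lacking both nucleotides. Hold age, temperature, subregion and distance between cells constant. You will need around 500 directions in each group to tell 1% from 4%. Use little pressure, avoid repeated approaches, and follow response amplitudes for rundown.

For each group, calculate connections divided by directions tested. Then divide the nucleotide-free rate by the standard rate, bootstrapping whole mice for an interval. If omission clearly raises the yield, compare genotypes without nucleotides.

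Also reconstruct filled pairs. If axons often touch the dendrites of unresponsive partners, cutting is an unlikely explanation. Meanwhile, describe your 0.9% only as a detection rate with that internal.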